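Whenever a method gathers bystanders along with its target, the total makes the target look too large.

Cellulose precipitated after a grafting reaction can enclose loose particles of crosslinked polymer. Infrared analysis counts these as polymer attached to the cellulose, and no amount of washing removes them. They must be separated while the cellulose is still dissolved.

Calipers placed around a small tumor in a mouse's cheek enclose muscle as well. An almost tumor-free animal can thus qualify for an experiment, however often it is measured. Neither error yields to repetition.

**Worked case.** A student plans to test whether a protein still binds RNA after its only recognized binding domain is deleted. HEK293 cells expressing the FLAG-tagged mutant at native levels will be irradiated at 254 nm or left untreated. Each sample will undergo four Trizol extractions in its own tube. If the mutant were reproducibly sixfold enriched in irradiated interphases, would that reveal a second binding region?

The inference equates being collected with being attached, so any bystander missing from the control becomes evidence of attachment. The counterpart of the loose particles and the muscle is uncrosslinked mutant. Free protein is known to reach the interphase in greater amounts when crosslinked complexes are present, and the cell's other proteins supply plenty of those. The untreated tube therefore understates background, and the student could go hunting for a region that does not exist.

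Further extractions will not settle the matter. The student should label two populations with different isotopes, irradiate one, and pool them equally before extracting. Purely free mutant should then give a ratio near one. Equal aliquots should also be blotted for FLAG with and without RNase, alongside the full-length protein. Residual binding can be claimed only if RNase intensifies the band at the mutant's expected mass.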